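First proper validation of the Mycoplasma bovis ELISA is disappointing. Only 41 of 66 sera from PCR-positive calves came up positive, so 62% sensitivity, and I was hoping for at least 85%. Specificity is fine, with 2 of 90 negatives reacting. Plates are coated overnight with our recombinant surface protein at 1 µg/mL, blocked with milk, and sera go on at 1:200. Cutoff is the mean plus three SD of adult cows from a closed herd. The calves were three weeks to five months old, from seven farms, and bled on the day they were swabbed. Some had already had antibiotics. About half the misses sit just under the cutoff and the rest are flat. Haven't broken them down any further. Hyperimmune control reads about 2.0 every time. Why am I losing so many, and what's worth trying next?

My best bet is that many calves hadn't seroconverted, and that an adult cutoff is costing you the borderline ones. Antibody takes two to three weeks to appear, and a positive swab can reflect recent infection or simple carriage. The hyperimmune control shows consistency, but says little about detecting weak sera.

First, sort the 25 misses by age, farm, duration of illness and treatment, then run all 66 on an established M. bovis ELISA. If both tests miss the same calves, suspect the sampling. If only yours does, suspect the assay.

- Timing and age are the likeliest explanation for the flat sera. Young calves respond poorly, and maternal antibody or early antibiotics may blunt the response. Rebleed three to four weeks after the swab, and report acute and convalescent sensitivity separately.
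- The cutoff probably explains many near misses, since adults often have higher background. Reset it by ROC analysis using age-matched calves from negative herds, then confirm it on fresh samples. Recovering every near miss would still only give you about 80%.
- The conditions may be too lean for weak sera. Checkerboard the coating at 0.5 to 4 µg/mL against serum at 1:50 to 1:200, using near misses and negative calves, and choose the best separation.
- The antigen may not cover your strains, as M. bovis surface proteins vary considerably. Suspect this if the flat sera cluster by farm and react on a whole-cell blot. The fix is to add a second, conserved antigen.

Put a weak positive calf pool on every plate and express results as a percentage of it, because it will reveal drift that a control reading 2.0 can hide.

If convalescent sensitivity stays below 85% after that, try a membrane extract as antigen and recheck specificity, or use the assay as a herd test on older calves and leave early individual diagnosis to PCR.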